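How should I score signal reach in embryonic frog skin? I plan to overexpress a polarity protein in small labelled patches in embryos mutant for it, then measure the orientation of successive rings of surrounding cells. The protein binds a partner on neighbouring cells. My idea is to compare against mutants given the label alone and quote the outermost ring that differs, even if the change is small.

Include embryos lacking the partner, some given the construct and some just the label. In mutant fly larval skin, weak shifts two cells out occur even without the partner, so the outermost change can overstate reach. That makes it worth checking in frogs.

Score blind, subtract each mutant's own label-only baseline, and confirm that the control's first ring does not clearly reorient. Then compare the changes ring by ring. Quote only the uninterrupted run of rings that shift clearly more than the control and turn with the rings inside them.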